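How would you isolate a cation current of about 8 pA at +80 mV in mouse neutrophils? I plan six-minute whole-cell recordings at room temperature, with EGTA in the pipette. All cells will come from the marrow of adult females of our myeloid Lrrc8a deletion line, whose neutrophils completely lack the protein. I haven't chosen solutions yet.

The customary recipe only disfavours competing currents, and something nominally switched off can still supply a convincing signal. The mouse reporter Ai65F, for instance, inexplicably labels some vessels without the enzyme meant to activate it. In ordinary neutrophils, dialysis opens the swelling-activated anion channel despite a hypertonic bath, and gluconate flows through it, so small cation currents require NPPB or perforated patch.

That problem needs a channel to open, however, and LRRC8A is its essential subunit. Your cells have none, so dialysis cannot produce this current.

Use the customary approach. Replace most chloride on both sides with gluconate, make the bath slightly hypertonic, and suppress proton current with 100 µM free zinc, allowing for gluconate's binding of zinc and calcium. Record in conventional whole-cell mode and leave out the NPPB.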